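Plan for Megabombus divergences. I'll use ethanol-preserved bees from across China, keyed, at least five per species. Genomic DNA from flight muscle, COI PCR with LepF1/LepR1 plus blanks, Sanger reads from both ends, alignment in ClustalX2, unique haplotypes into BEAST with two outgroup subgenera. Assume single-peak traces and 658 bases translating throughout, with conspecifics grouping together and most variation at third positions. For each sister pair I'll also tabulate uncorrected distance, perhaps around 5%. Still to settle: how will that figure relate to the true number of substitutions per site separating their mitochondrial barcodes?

The obvious reading is that 5% will modestly underestimate the true figure. It represents about 33 differences in 658 bases, and repeated, parallel or reversed changes at a site go uncounted. A Jukes–Cantor correction gives about 5.2%. Here, though, most changes fall in roughly 220 third positions, which are very AT-rich in bees, so repeat hits will be more common. A model allowing for base composition and rate variation might give roughly 5.5–7%.

This could be undone if the primers amplified nuclear copies of COI, since the distances would then no longer describe mitochondrial divergence. Co-amplified copies usually give double peaks, however, and old ones tend to acquire stops, frameshifts and changes spread across codon positions. Sporadic amplification of a divergent copy would also split conspecifics. To mislead here, an intact copy would have to outcompete the far more abundant mitochondrial template of flight muscle, cleanly and consistently, in five or more bees. A very recent copy could look normal, but would also be nearly identical to its source and barely alter the distance.

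The sequences can therefore be treated as mitochondrial, and the first reading holds. I'll tabulate 5% as the observed difference and let the substitution model in BEAST account for hidden changes, expecting a true separation slightly higher, at roughly 0.06 substitutions per site.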